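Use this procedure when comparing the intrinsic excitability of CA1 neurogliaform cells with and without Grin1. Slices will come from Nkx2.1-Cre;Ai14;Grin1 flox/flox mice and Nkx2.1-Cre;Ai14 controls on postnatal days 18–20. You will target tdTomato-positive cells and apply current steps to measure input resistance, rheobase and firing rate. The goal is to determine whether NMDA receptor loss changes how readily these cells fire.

The usual approach counts every labeled mutant cell as a knockout, which fails when many retain NMDA current, as about half do with Htr3A-Cre. That flaw does not apply here.

1. Confirm the driver and age in the animal's record, because Nkx2.1-Cre neurogliaform cells lose nearly all synaptic NMDA current by days 16–21.
2. Run identical current steps in both genotypes, using several animals so that no single mouse dominates.
3. Pool labeled cells within each genotype and compare them directly, since sorting by NMDA/AMPA ratio is unnecessary in this cross.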